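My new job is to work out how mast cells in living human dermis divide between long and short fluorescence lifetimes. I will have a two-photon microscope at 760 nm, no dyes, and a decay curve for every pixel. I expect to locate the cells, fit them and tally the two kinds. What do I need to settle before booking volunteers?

A tally only works if I can see both kinds. Unsensitized cultures would tell me to worry about the short-lifetime cells, but in skin those are the brighter ones by around two and a half times. It's the long-lifetime cells I might miss. That order is known for forearms of types II–III, so I need a pilot with my own volunteers and microscope.

I'll include faint granular objects in collagen gaps, fit two exponentials and split by amplitude-weighted lifetime, provisionally under 800 and over 1,000 ps. Then I'll compare photon counts at like depth and power. Finding them all above threshold proves nothing, since that's how I found them. I need clear space between the weakest cells and both threshold and background.

Without that space, I can try lowering the threshold or, after checking safety, exposing longer at the same power. Neither is sure to yield mast cells, so newcomers must pass on size, shape, granularity and lifetime. Even then, they're only presumed mast cells.

With a wide margin, I'll change nothing. Otherwise, I'll adjust and say whether the split moves with the settings.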